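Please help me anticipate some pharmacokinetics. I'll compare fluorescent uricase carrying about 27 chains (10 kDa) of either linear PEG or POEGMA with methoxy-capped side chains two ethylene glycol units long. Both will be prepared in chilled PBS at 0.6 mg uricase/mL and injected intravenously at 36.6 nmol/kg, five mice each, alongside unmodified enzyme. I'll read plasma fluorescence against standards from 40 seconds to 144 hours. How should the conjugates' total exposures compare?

On size alone, the conjugates should behave similarly. Each carries about 270 kDa of polymer on a roughly 135 kDa tetramer, far above the renal filtration limit. POEGMA is more compact than PEG of equal mass, but that should matter only modestly, provided both coats remain hydrated in blood.

That condition is doubtful for this POEGMA, whose solubility depends strongly on side-chain length. With two methoxy-capped ethylene glycol units, it collapses and separates from water at roughly 26 °C, and somewhat lower in saline. With three units, the transition is near 50 °C. A clear solution in chilled PBS therefore says little about behaviour in a mouse at 37 °C.

Attachment to a charged protein and dilution in blood could raise the transition, but they would need to add more than ten degrees. The dose is about 5 mg/kg of protein, giving very roughly 0.1 mg/mL protein and 0.2 mg/mL polymer in plasma. Moreover, 27 chains tethered to one enzyme stay locally concentrated however far the conjugate is diluted. Dilution may slow aggregation, but it is unlikely to keep the coat hydrated. The collapsed polymer should promote aggregation, plasma protein adsorption and removal by the liver and spleen, with larger particles possibly lodging in the lungs. Aggregates may also pellet during plasma preparation, further lowering the readings.

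The POEGMA conjugate will therefore most likely give much lower total exposure than the PEG conjugate, with a steep early fall, and may do no better than unmodified uricase. The PEG conjugate should circulate with a half-life of roughly a day or more. Before dosing, turbidity and light scattering should be measured on warming to 37 °C, at both injection and expected plasma concentrations. For a fair comparison of soluble coatings, POEGMA with three-unit side chains should be used, with its transition confirmed to lie well above body temperature.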